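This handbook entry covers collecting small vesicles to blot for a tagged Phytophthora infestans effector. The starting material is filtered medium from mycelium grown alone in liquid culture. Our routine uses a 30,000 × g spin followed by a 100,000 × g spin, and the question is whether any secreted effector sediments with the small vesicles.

1. Check the source. In infected leaves, host clathrin or Ara6 pull-downs recover effectors mainly from the 30,000 × g pellet, probably because it holds larger plant endosomes. This culture contains no plant cells, so the usual routine applies.
2. Clear at 30,000 × g to remove larger particles.
3. Pellet the supernatant at 100,000 × g, because small vesicles need the higher force.
4. Resuspend without detergent to preserve membranes, and blot an aliquot. A band shows co-sedimentation but does not establish enclosure.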